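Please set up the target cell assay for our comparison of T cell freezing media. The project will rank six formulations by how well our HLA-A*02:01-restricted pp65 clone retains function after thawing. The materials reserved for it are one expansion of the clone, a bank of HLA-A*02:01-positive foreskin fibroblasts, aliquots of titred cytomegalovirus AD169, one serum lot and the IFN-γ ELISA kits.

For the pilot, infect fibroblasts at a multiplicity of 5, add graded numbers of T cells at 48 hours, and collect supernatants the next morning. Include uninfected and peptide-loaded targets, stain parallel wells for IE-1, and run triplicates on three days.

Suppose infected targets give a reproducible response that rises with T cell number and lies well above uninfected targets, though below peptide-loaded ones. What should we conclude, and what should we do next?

A weaker response to infected targets than to peptide-loaded ones is what I would expect. By 48 hours, AD169's US2, US3, US6 and US11 proteins will have reduced surface class I, whereas added peptide loads uninfected cells at a density that natural processing rarely reaches. Evasion could have erased recognition altogether, but a reproducible signal well above background says that enough pp65 is probably being presented.

Could the IFN-γ come from something else? Fibroblasts are not a meaningful source, and the signal rises with T cell number. Alloreactivity or a response to serum should also appear with uninfected targets. Cytokines from infected cells might stimulate T cells without antigen, and the pilot doesn't formally exclude that, but it seems a poor explanation for a strong response from a pp65 clone with no accessory cells present. HLA blocking or mismatched fibroblasts would sharpen a claim about mechanism while being unlikely to change my choice of freezing medium.

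For the ranking, the more relevant risk is saturation, which could make damaged and healthy cells look alike. The graded response and the higher peptide signal both argue that I have room to see differences. Drifting infection could also blur them, but agreement across three days, with titred aliquots, banked fibroblasts and one serum lot, makes that unlikely, and the IE-1 wells would reveal it. Using one expansion limits how far I can generalise, although it also gives every formulation the same starting material. I can't yet know whether the six will differ enough to separate, so close results may have to stand as ties.

I conclude that the assay is fit for this comparison, and I'll proceed with it unchanged. We will divide the expansion among the six media and test the thawed cells side by side, with the same titration, controls and three-day replication, ranking them by IFN-γ release against infected targets over the rising part of the curve.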